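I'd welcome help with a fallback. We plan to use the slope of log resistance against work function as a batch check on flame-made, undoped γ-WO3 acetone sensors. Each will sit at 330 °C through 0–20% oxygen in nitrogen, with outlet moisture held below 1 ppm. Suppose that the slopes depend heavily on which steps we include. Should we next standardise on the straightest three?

Humidity would be most people's suspect, but your moisture limit makes it unlikely.

Notice that choosing three steps keeps the same imposed model, in which oxygen only bends bands. Tightening a fit around a false constraint yields tidy numbers that still carry its error. In muscle MRI, an overlarge preset diffusivity produces realistic-looking fibre diameters that are too small.

Your slope would similarly take up any dipole changes, in a direction set by the chosen window, and you might reject good batches.

Even in dry gas, this material's oxygen relation can be non-monotonic, possibly from adsorbed oxygen molecules. Plot R and φ individually against oxygen, and fit nothing unless both increase reversibly and ln R follows φ linearly throughout. Move the batch check to acetone, which can remain log-linear regardless. Use about 0.5–50 ppm in dry air at unchanging oxygen, fit ln(R/R_air) = Δφ/(mkT), and track that m.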